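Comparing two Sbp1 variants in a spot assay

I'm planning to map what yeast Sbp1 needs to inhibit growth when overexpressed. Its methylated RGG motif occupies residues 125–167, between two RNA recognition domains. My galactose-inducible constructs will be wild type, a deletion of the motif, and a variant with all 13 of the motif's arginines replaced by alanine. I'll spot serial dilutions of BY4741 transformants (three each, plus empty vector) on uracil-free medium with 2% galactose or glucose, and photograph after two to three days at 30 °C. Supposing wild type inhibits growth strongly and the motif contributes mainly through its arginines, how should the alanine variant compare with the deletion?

Thirteen substitutions or a 43-residue deletion would probably wreck a folded domain, so it is natural to wonder whether both variants might lose activity just by misfolding. For that to happen, the motif would need to form or support a folded core. RGG regions, however, are glycine-rich and typically disordered, and this one links two RNA recognition domains that should fold independently. Both changes leave those domains intact, so misfolding is unlikely to determine the outcome.

The alanine variant should therefore look much like the deletion. If the arginines supply most of the motif's contribution, replacing them removes about as much activity as removing the whole segment. On galactose, both should grow at higher dilutions than cells overexpressing wild type, and to a similar extent across the three transformants. They will approach the empty vector if the motif accounts for nearly all the inhibition, or share an intermediate level if the rest of Sbp1 also contributes. On glucose, where expression is repressed, all four should grow alike.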